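A tube of dye-labelled virus-like particles can glow brightly although few of those particles carry detectable dye. Small membrane vesicles, shed by the producing cells and purified alongside the particles, can take nearly all the label. The instrument adds up everything in the tube, and like any bulk measurement, it lets one component take credit for its companions.

**Exercise**

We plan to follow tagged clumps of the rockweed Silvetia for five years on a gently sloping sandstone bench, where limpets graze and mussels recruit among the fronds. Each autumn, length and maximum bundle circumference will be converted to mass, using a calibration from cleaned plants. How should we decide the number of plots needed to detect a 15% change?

**Solution**

The calculation depends on what the tape encloses. Anything inside it counts as seaweed, and replication cannot average away an addition that all plots share. The bundle corresponds to the tube, the fronds to the particles, and the mussels to the vesicles. A heavy settlement could therefore pass for growth. Unlike the tube, the clump must also survive measurement, which limits how it can be cleaned.

In the related Ascophyllum, mussels inflate maximum circumference, and parting shoots tied by their byssus threads breaks them. Permanent plots there call for length and girth 2–3 cm above the holdfast, despite a poorer calibration fit. For Silvetia this is only a suspicion, so tape fouled clumps outside the plots before and after cleaning, and look for breakage. If either problem appears, test length times basal girth against cleaned weight. Provided that it predicts adequately, adopt it, and calculate plot numbers from its error and the variation in change among plots.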